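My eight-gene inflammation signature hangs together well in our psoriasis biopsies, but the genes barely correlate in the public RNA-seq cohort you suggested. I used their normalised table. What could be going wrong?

My best bet is that the public samples span a narrower range of inflammation. If your biopsies mix lesional and uninvolved skin, that contrast alone makes inflammatory genes correlate, and the correlation can vanish in a cohort that is all lesional, all treated or from blood. Check the sample annotations, then recompute your own correlations within lesional biopsies only. If they collapse too, you probably have the explanation.

Next, check what "normalised" means in their methods. Values in the thousands suggest unlogged data, where a few extreme samples can dominate Pearson correlations, so try Spearman or log2(x + 1). If the table holds residuals after adjustment for disease or hidden factors, the shared inflammation signal may have been removed. In that case, start from raw counts, from GEO or recount3 if available, and use TMM log-CPM or DESeq2's vst.

Your genes may also be near the detection limit, especially if you originally used qPCR. Cytokines such as IL17A often get very few reads in bulk skin. Confirm that the identifiers match, and be wary of genes with under about ten counts in most samples.

A quick control is to correlate S100A7, S100A8 and S100A9, which should track tightly in psoriatic skin. If they fail, suspect the table. If they hold, test whether your mean signature z-score separates lesional from uninvolved skin, using another cohort such as GSE54456 (lesional versus healthy) if needed.

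If it remains unexplained, plot each gene against log library size from the raw counts, since normalisation can leave opposing trends that mask a correlation. If you see trends, regress out log library size per gene and recompute, provided it does not track lesion status.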